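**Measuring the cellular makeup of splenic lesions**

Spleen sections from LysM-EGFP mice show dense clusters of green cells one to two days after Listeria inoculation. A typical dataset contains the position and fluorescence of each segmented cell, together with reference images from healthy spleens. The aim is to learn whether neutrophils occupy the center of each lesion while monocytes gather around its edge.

A map of cell types needs a label that distinguishes them inside the lesion. EGFP separates bright neutrophils from intermediate monocytes at rest, but at this stage of infection their intensities should largely coincide. The reporter follows lysozyme promoter activity, which changes with cell state. A bright center therefore does not establish a neutrophil core, and moving the threshold cannot separate coincident distributions.

Stain the sections for CD11b, Ly6G and Ly6C. Among CD11b-positive cells, score Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as inflammatory monocytes. Then plot the fraction of each against distance from the lesion center.

The loss of separation is only sparsely documented, and its timing is uncertain. Check it by running healthy and matched infected spleens through a cytometer at the same settings, gating with those antibodies and overlaying the EGFP histograms. Expect distinct peaks in the healthy mice and a ratio of medians near one in the infected mice.

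If overlap is substantial and only green images are available, report the distribution of myelomonocytic cells and leave the question of layering open.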